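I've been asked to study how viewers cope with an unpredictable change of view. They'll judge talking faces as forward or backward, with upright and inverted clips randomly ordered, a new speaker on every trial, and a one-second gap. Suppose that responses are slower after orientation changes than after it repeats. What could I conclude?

A prominent, irrelevant property will keep changing during a judgment of normality, which can sway answers and delay them. With faces, mixing orientations can create bias and speed differences, probably through response association and switching. That misleads when they're credited to face processing itself.

But coping with change is my topic. A cost of switching is the very thing I want, and holding orientation constant would remove the trials I need.

I could conclude that an orientation change slows this judgment, though not which mental step it delays. I'll keep the random order and compare log reaction times on change and repeat trials within each orientation.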